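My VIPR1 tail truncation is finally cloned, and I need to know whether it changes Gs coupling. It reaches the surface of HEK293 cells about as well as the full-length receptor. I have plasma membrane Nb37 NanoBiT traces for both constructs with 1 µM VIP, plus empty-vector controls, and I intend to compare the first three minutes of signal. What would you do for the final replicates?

Run them with Gq/11 shut off. VIPR1 drives a fast, transient Nb37 signal through Gq/11, right in your window, so a change there would look like altered Gs coupling. Empty vector cannot reveal this. For each construct, apply 1 µM YM-254890 for 30 minutes at 37°C and retain it through the last reading, alongside a 0.1% DMSO arm. Normalize wells to baseline and subtract each arm's own vehicle response. View the entire 30-minute traces, then judge the truncation's effect on Gs from the responses that survive the inhibitor.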